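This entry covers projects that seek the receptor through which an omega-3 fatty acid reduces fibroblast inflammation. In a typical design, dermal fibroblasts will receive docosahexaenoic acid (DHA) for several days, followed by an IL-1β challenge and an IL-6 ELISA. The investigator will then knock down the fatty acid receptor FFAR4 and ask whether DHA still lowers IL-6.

DHA is a substrate as well as a ligand, and several days gives cells time to process it. Kynurenine sets the precedent: in GM-CSF-grown mouse M2 macrophages, it does little at one week, acts by days 9–10, and requires enzymatic conversion, apparently to quinolinate. Check whether anything comparable applies to DHA.

1. Measure DHA products in the cultures over time by LC-MS. This identifies a candidate product, such as 17-HDHA, and points to an enzyme to block.
2. Compare vehicle, DHA and equimolar product at the usual endpoint and a later one guided by product formation. One early reading could miss a slow precursor.
3. Repeat all three arms with the matching enzyme inhibited or deleted. The product arm tests whether the blocked cells can still respond.
4. Confirm that product formation falls and viability holds, since a failed or toxic block is uninterpretable.
5. If DHA loses activity while the product retains it, direct the receptor search toward the metabolites. If DHA's effect survives the verified block, proceed with FFAR4 knockdown.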